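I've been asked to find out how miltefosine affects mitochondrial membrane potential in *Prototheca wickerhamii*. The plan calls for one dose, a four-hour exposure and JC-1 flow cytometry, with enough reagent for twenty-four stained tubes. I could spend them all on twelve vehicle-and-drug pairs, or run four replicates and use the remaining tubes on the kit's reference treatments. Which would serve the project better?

The choice is between measuring a signal more precisely and learning what it means in unfamiliar material. Replication reduces scatter. It does nothing about a mistaken rule for converting signal into biology, since that mistake is identical every time. Only a sample with an independently expected response can test the rule.

My rule would be that more red relative to green means more potential. Twelve pairs might give a beautifully tight increase, and I would write "hyperpolarization" with no way of knowing whether depolarized cells look just the same.

In *P. wickerhamii* they may: CCCP, the kit's depolarizing reference, can send the ratio upward. Little evidence lies behind that, and no known mechanism, so I have to see how my own strain and protocol behave.

I'll take the second design. Each of four replicates gets vehicle, drug and four CCCP concentrations, stained together, with extra dye-free tubes for background. I'll inspect red and green separately, then divide each corrected ratio by its vehicle value. CCCP clearly below 1 gives provisional support to the usual reading, pending another probe validated with uncoupler. If both CCCP and miltefosine raise the ratio, I'll report the fold increase as a possible mitochondrial perturbation, stating that it doesn't establish whether or in which direction potential changed.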